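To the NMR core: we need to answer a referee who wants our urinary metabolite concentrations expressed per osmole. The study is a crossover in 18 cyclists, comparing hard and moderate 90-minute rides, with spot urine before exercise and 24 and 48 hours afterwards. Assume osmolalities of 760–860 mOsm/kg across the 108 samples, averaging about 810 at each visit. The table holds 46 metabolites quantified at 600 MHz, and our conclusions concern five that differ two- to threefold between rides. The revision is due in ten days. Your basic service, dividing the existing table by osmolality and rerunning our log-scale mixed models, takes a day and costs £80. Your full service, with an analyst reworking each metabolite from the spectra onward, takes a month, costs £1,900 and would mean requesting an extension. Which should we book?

What matters to me is whether dividing by osmolality could change the conclusions, or expose something that only the spectra could resolve. If the samples ranged from very dilute to very concentrated, the correction would remove real hydration effects, but it would also magnify noise in the weakest spectra, and refitting might pay. These samples are far from that situation. The extremes differ by a factor of 860/760, or 1.13. Even if every pair of samples were arranged as unfavourably as possible, a twofold difference would shrink only to about 1.8-fold. With visit means all near 810, I expect much less movement than that.

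Could the divisor itself mislead? Hard exercise can alter urea and salt excretion, so osmolality could carry a ride effect into every metabolite. But the later samples come 24 and 48 hours afterwards, and the matching means give no sign of that. Could differing ionic strength have shifted peaks and biased the fits? Osmolality doesn't fix salt composition or pH, but nothing here suggests a fitting problem, and the referee hasn't questioned the quantification.

Then I wonder whether normalizing the spectra first would give a different answer from dividing the table. Each sample has one osmolality, and peak area scales linearly with concentration, so the order makes no difference. In the log models, either route subtracts the same small term from each observation. A borderline result among the other 41 metabolites could cross a significance threshold, but that would happen with either service, and the conclusions don't rest on those.

So the extra £1,820 and the extension would buy a repeat of measurements nobody has challenged. I am very confident that the five differences will stay close to their present size and that the rerun will answer the referee. Book the basic service.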